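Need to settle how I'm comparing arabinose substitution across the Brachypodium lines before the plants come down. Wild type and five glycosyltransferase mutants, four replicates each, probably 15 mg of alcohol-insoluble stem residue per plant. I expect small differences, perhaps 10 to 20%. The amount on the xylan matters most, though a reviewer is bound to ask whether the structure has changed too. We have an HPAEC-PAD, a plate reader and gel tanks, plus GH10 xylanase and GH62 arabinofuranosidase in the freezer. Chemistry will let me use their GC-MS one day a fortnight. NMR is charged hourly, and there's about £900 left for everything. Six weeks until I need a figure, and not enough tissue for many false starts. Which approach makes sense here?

I'd measure the arabinose to xylose ratio by TFA hydrolysis and HPAEC-PAD, then use xylanase fingerprints for the structural question.

Destarch the residue and hydrolyse duplicate 1 to 2 mg portions in 2 M TFA at 121 °C for an hour, with fucose as internal standard if your walls show negligible amounts. Dry, redissolve and run in randomised order, taking sugar standards through the same hydrolysis. Practise on spare wild type first, aiming for under 5% variation. With four plants per line, a 10% difference may be borderline, so harvest matching internodes at the same developmental stage. Maturity alone can shift the ratio that much.

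For structure, treat another 2 mg with 4 M NaOH for an hour, neutralise, buffer to about pH 5.5 and digest overnight with GH10. Run this on the HPAEC with and without GH62. Peaks that disappear carry arabinose on singly substituted xylose, which also helps tie any difference to xylan, since total arabinose includes pectin and arabinogalactan. Surviving peaks may still carry it, as GH62 can be blocked by a side chain on the neighbouring xylose. That may not hold for every GH62, so check yours in the pilot by seeing whether a bought or borrowed GH51 arabinofuranosidase removes extra peaks.

Allow one week for the pilot, two for ratios and one for fingerprints, leaving two spare. Keep the remaining residue and most of the money for wild type and your most interesting mutant. Methylation analysis by GC-MS is the follow-up if linkage positions matter, while NMR would probably require pooling your replicates.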